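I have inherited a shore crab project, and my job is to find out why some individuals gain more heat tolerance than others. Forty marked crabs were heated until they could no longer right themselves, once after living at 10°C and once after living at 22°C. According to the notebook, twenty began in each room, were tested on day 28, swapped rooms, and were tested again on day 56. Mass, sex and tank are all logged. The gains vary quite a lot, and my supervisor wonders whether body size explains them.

Twenty of these crabs had their cold test just four weeks after living warm and being heated to their limit. That history may still have been raising their tolerance. The opposite history, cold before warm, seems to leave little mark. So one group's gains could be too small, with nothing in the other group to cancel the error.

A leftover degree would be modest beside the mean gain, but could account for a large share of the differences among individuals, which are what I am meant to explain. The evidence is limited to killifish, so I need to check it in crabs.

1. I will label each crab by starting room and plot the raw thermal limits.
2. I will fit `limit ~ temperature * order + log(mass) + sex + (1 | crab)`, with tank effects if tanks were replicated. Test day duplicates the interaction, so it stays out. One reading per temperature cannot support individual slopes.
3. Most importantly, I will get separate order contrasts and confidence intervals at 10°C and 22°C. An overall order effect would dilute a gap found only in the cold. If warm starters are higher only there, I will use day 28 data for the mean response.
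4. I will compare the spread at the two temperatures and fit separate variances if needed. Should the cold readings vary more, the gains will mostly reflect the very measurement I trust least.
5. I will subtract each crab's cold limit from its warm limit and relate that to mass within each starting group. I will believe a size effect if both groups support it.

These records cannot separate slow cold acclimation from hardening by the first heat test, or exclude time effects. Letting some warm starters skip that test would address the first question. For a repeat aimed at individual differences, I would run every crab cold first, alongside controls kept at constant temperature.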